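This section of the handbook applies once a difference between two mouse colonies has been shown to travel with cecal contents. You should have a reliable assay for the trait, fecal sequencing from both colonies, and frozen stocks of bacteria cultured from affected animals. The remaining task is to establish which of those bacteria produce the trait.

1. Take recipients from the affected colony. An isolate may require partners absent from germ-free or unaffected mice, and a successful cecal transfer conceals this by supplying them.
2. Find an antibiotic that eliminates the trait, starting with vancomycin at 0.25 g/L in drinking water for two weeks. Sequence feces to verify that candidates decline while other residents persist, because losing partners could hide a driver.
3. Verify that the trait stays away for a full assay after withdrawal, since spontaneous recovery would mimic a hit. If no drug achieves this, test pools and leave-one-out mixtures in unaffected mice.
4. Withdraw the drug so it cannot kill the inoculum, and gavage one isolate per group daily for eight days.
5. Give saline to untreated and antibiotic-only colony mates, which define the full trait and the baseline. Score each isolate as (isolate − baseline) / (untreated − baseline).
6. Repeat hits, because support for this design comes from just one trait. Then try germ-free and unaffected recipients, where failure suggests dependence on context and leaves the hit standing.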